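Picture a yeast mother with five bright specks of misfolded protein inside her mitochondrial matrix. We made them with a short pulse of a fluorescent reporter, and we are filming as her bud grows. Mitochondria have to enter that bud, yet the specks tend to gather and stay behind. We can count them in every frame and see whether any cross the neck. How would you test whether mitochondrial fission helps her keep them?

You probably want to delete DNM1. But fusion then runs unopposed, weaving nets that collect the specks, and she may keep them even better than before. So delete DNM1 and then FZO1. Now her mitochondria stay tubular without dividing, and you should expect slower gathering and more specks in buds than in wild type. To probe the gathering that still happens through the matrix, also make dnm1Δ mgm1Δ, where that space is thought to be interrupted. Remember that both strains have lost fusion too, so your conclusion concerns remodeling as a whole.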